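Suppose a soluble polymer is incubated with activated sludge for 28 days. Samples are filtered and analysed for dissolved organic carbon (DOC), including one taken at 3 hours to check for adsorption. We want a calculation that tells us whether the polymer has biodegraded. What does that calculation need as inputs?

Begin with a carbon balance, corrected for blanks:

DOC lost = M + B + X.

Here M is carbon mineralized, B is carbon built into biomass, and X is carbon that leaves solution in other ways, such as adsorption or precipitation. Reading DOC loss as biodegradation assumes that X is small. The 3-hour sample tests that assumption for 3 hours only. A soluble sulfonated polyester in urban sludge can pass it and exceed 70% removal while oxygen uptake indicates only about a third biodegraded. For other synthetic soluble polymers, the size of X has to be treated as open.

We therefore need a signal to which X contributes nothing. Mineralization consumes oxygen, whereas merely leaving solution does not, which gives:

D = 100 × (test oxygen uptake − blank uptake) / theoretical oxygen demand.

D normally stays below 100 because of B. To compare it with DOC loss, take both from the same set of sealed pressure-sensor bottles, with NaOH traps and enough oxygen for polymer and sludge. Report DOC loss as removal, and declare a biodegradation pass when D reaches 60.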